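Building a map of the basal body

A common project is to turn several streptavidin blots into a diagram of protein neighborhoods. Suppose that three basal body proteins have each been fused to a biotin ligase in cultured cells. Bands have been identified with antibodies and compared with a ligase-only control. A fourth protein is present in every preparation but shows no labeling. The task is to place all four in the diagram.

Leave the fourth protein unplaced until it has served as bait. Roughly, signal ≈ nearby amount × proximity factor × ability to accept biotin, so a close neighbor can remain invisible. Fuse the ligase to it, confirm localization, and repeat the blot. If it strongly labels an original bait while its tagged and untagged forms stay faint, connect the pair and mark it as a probable poor substrate. If it labels itself well, consider tag position or abundance too. Leave pairs that are negative in both directions unresolved. Connections indicate proximity and do not establish binding.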